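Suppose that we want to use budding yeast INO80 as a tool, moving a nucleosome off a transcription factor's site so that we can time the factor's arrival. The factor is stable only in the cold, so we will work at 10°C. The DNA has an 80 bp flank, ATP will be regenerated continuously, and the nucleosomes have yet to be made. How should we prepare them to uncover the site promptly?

Running out of ATP might seem the main danger, but the regenerating system prevents it.

Less conspicuous is the freedom to take the tool and the material it acts on from different organisms. An enzyme's speed belongs to the pair, and a homologous substrate can be accepted yet processed slowly. If that reaction precedes the event being timed, its delay gets included in the measurement.

In this case, habit would supply Xenopus histones. It is a particular property of yeast INO80 that, at this temperature and flank length, it moves such nucleosomes about 45-fold more slowly than yeast ones. They probably bias it toward a ground state. The site would open late, and we could mistake sluggish remodeling for sluggish factor binding.

We therefore choose the histones by the enzyme's species. We build the octamer from yeast H2A, H2B and H3, since changing only the dimer or only H3 recovers just sevenfold or so. Xenopus H4 can complete it, with no more than a twofold effect. The size of the gain may depend on our DNA sequence, so we first measure sliding without the factor, using 40 nM INO80, 10 nM nucleosomes and 1 mM ATP at 10°C. We then include that fitted rate in the analysis of arrival times.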